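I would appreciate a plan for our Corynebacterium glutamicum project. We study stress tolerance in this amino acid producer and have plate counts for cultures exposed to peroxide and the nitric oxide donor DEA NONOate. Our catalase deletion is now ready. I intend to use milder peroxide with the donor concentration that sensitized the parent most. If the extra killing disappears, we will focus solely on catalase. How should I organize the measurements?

Retitrate the donor in the deletion strain, going well below the parent's optimum. That optimum may mainly reflect how much NO it takes to inhibit catalase. A second pathway could saturate much earlier and be masked by protection from excess NO.

1. Find a peroxide concentration that roughly stops the mutant's growth.
2. Measure the lowest donor dose that halts oxygen consumption in your medium and vessels. Test one, two and a half, and five times that amount, plus your original dose.
3. Cross those doses with peroxide at half, one and one and a half times the growth-stopping level. Include untreated and single-agent controls.
4. Plot I = log10[S(both) / (S(donor) × S(H2O2))] against donor dose, using surviving fractions. Negative values show sensitization, positive values show protection, and an isolated zero may be cancellation.

In catalase-deficient E. coli at 0.5 mM H2O2, 0.06 mM donor sensitizes by blocking respiration, while 0.6 mM does little. That pattern rests on one background and medium, and your organism should share it only if NO also has an opposing effect there. Narrow the project to catalase only if no pair shows sensitization.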